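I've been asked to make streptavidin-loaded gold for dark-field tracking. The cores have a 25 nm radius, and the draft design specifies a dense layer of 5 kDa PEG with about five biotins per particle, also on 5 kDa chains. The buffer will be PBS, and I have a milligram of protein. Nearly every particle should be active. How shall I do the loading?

Sketching this to scale, I see a handful of tiny end groups among a crowd of chains just as long. A binder can only use a site while it is uncovered, and affinity measured in isolation won't tell me how often that is. I remember that small antibodies which bind purified C1r tightly can miss it in serum, probably because partner proteins get in the way.

My background PEG would probably do that to biotin. If I assumed five proteins per particle, I could be tenfold too high and hand over mostly inactive gold.

The size of the effect is something I couldn't have guessed: with matched lengths, association runs at roughly 10²–10³ M⁻¹s⁻¹, against 10⁷ in solution. Even a hundredfold excess can leave most particles empty. I need to plan by absolute concentration and time, using f = 1 − exp(−kCt).

I'll change the background to 3 kDa and retain the 5 kDa tether. Particles will go slowly into stirred streptavidin at 17, 170 and 1,700 nM for an hour. Since sizing can miss empty batches, I'll wash, equalise particle concentrations and measure initial capture on biotinylated glass, minus a blocked control. Provided transport isn't limiting, I'll adopt a concentration where capture levels off.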